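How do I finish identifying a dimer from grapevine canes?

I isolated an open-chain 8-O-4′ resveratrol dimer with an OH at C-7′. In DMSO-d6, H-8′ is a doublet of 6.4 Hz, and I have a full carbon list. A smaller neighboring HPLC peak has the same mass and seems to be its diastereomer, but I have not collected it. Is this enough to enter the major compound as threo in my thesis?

Collect the smaller peak first, because with one isomer your assignment can only be tentative. Its partner will probably show almost the same splitting. DMSO-d6 essentially erases the threo/erythro coupling difference in this family, and ROE correlations are no more helpful.

What does distinguish them is a small carbon offset. Confirm that the two compounds share their connectivity, run them under the same conditions, and pick out C-7′ and C-8′ with HSQC and HMBC. Your working assignment for threo is the compound in which both shifts are higher, generally by half a ppm to one ppm.

Next, test that choice in acetone-d6. Its H-8′ doublet should be the wider one, about 7 Hz compared with about 6 Hz for erythro. Avoid measuring H-7′, which the OH can split further. If the tests disagree, say so and leave the label open.

Use literature carbon values only when the solvent matches, since changing solvent can move them more than changing isomer does. Present the outcome as a relative configuration inferred from NMR.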